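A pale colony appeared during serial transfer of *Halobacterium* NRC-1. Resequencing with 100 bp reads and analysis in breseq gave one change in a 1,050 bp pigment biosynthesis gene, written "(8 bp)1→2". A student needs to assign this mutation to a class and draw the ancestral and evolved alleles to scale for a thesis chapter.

The drawing follows from asking which molecules could produce that entry. One has two adjacent copies of eight bases and measures 1,058 bp.

Another arises when one of this organism's active insertion sequences enters a target whose strands are cut eight bases apart. Filling the gaps copies the target, leaving target, element, target. For an element of length E, the allele measures 1,050 + E + 8 bp.

Now break that molecule into 100 bp reads. None spans the element, and internal reads match copies already in the reference. Reads from the two flanks both include the target, so the table may show only its doubling. Both molecules can thus yield the same entry.

Because eight bases fits this organism's target duplications, classify the call as a probable insertion. Test it by checking whether clipped reads enter opposite element ends, or by long-extension flanking PCR beside the ancestor, followed by sequencing both ends. If E proves to be 1,400, draw an interrupted gene of 2,458 bp, with the element between the repeats. Until then, label it inferred.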